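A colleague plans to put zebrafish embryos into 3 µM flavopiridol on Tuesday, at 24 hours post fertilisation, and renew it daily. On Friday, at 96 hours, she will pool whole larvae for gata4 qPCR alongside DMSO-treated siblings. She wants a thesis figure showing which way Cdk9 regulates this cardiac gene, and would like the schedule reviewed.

The schedule needs a Tuesday collection. Under this regimen, gata4 is first reduced and later elevated, and polymerase II Ser2 phosphorylation returns to normal by 96 hours despite the fresh drug. Friday's sample alone would invite her to call Cdk9 a repressor, using larvae whose phosphorylation is no longer suppressed.

She should take treated and sibling control pools a few hours after dosing, then again on Friday. Both sets need gata4 qPCR with a validated reference and a phospho-Ser2 blot, ideally including total polymerase. The blot cannot replace early RNA, since other CDK inhibitors allow transcript rebound in cancer cells even with phosphorylation held down.

The earliest pool with verified inhibition is the sensible first choice for direction. Friday belongs in the figure as a response to prolonged exposure, with no mechanism attached, because these measurements cannot distinguish possible feedback from changing drug uptake or clearance. Attributing the effect to Cdk9 also requires a knockdown with measured protein loss, as flavopiridol has other targets.

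I recommend going ahead once Tuesday's pools are added.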